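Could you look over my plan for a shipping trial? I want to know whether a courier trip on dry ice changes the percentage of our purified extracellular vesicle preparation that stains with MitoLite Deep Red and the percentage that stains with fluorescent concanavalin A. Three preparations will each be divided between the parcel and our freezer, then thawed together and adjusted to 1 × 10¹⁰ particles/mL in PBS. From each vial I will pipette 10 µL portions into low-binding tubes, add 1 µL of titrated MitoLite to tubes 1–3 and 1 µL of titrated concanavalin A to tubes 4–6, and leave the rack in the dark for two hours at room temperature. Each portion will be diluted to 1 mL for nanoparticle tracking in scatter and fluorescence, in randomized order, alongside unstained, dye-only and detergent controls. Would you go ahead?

Your comparison is well protected against handling artefacts. Splitting each preparation and thawing together balances batch and freeze-thaw effects, randomized reading spreads out drift, and the dye-only and detergent controls address fluorescent particles that are not vesicles. The stains occupy separate tubes, so they cannot interfere with each other. Carbon dioxide from the dry ice could acidify the shipped vials, but that is part of the journey you are testing.

What is less certain is whether the freezer samples will give enough positive particles for a change to be visible. Your final dilution gives 1 × 10⁸ particles/mL, which suits scatter, but a subset of 2% would leave only 2 × 10⁶/mL and few fluorescent tracks. MitoLite is the greater concern because its accumulation depends on membrane potential, which purified, frozen vesicles may not maintain, and loosely held dye can escape after a hundredfold dilution. Both arms could then read near background and falsely suggest that shipping is harmless. I cannot tell how likely that is without knowing what material you titrated on.

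Concanavalin A could crosslink vesicles and distort the percentage, but titration makes that less likely, and your unstained controls would expose it through lower scatter counts and larger sizes in the stained tubes. It needs no additional control.

I would go ahead unchanged if your titration used frozen and thawed vesicles at this final dilution and gave counts well above dye alone. Otherwise, put one spare frozen aliquot through the exact protocol before booking the courier, and look for a few hundred fluorescent tracks above background per stain across the recordings. A stain that falls well short cannot support a finding of no change.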